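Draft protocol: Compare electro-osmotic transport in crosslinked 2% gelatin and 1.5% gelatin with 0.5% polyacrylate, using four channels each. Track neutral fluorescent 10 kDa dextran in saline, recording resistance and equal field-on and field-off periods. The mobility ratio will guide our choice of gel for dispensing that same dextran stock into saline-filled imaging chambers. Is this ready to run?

Comments: A single tracer in two networks invites caution, because each network may favour different molecular sizes. Larger dextrans can run slower in gelatin but faster in the blend, probably owing to pore structure, so a ratio can shift about threefold. Evidence across labs is mixed, and anyone extrapolating between sizes should check it.

That error requires a size difference between tracer and cargo. You will dispense the very stock you measure, in the same medium, so the ratio applies directly. Proceed as written.

1. Obtain each field from E = IR/L.
2. Divide the diffusion-corrected front velocity by that field.
3. Report the ratio for 10 kDa dextran and choose your gel.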